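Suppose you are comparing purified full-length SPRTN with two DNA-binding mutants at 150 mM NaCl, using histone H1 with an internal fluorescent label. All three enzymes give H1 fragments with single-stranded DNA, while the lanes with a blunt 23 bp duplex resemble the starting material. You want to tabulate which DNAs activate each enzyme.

**Possible cause:** Such duplexes make wild-type SPRTN shave about 2 kDa off H1's labelled C-terminus. An internal dye may miss this, although that is unproven.

**Check:** Digest H1 bearing C-terminal Cy5 with each enzyme, including no-DNA and inactive-enzyme controls and a 3-nucleotide-overhang duplex. Try a Tris-Tricine gel, keep the front on, and scan whole lanes before staining.

**Action:** If wild type fails even with the overhang, troubleshoot the enzyme and gel. Otherwise, enter the blunt duplex as activating wherever the small peptide accumulates above controls, and as inactive toward H1 here wherever no product does.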